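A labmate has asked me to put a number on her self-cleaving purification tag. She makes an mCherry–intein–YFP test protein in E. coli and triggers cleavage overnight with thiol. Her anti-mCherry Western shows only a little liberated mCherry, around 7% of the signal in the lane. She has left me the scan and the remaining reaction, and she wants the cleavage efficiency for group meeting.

I can't equate that 7% with efficiency. A blot can register free mCherry so weakly relative to the fusion that true cleavage is five or more times higher. I don't know whether ours does, since the evidence is narrow. I'll probe the same reaction with anti-GFP and compare product/(product + precursor) between antibodies. I'll also measure FRET loss, which needs no transfer, scaled from uncut to fully cut controls. Until those are done, I'll tell her that 7% is a share of signal and her intein may work far better.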